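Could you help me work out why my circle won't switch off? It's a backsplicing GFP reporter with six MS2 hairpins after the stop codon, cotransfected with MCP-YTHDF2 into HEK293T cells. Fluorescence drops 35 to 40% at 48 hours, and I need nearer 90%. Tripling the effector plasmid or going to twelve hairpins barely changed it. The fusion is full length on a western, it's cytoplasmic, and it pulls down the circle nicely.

Most likely YTHDF2 is the wrong effector. It can promote circle cleavage through HRSP12 and RNase P/MRP, but is only a modest repressor when tethered. Good binding and a plateau with more effector or hairpins both suggest that the step after recruitment is limiting. I'd switch to MCP-CNOT7 and MCP-DCP1A, which fit your existing reporter. Although they are deadenylation and decapping factors, both can strongly repress a circle, possibly by recruiting other repressive machinery. Your 90% is realistic on synthetic circles, but needs checking with a backsplicing reporter. Don't substitute DCP2, as the decapping enzyme itself is a poor tethered repressor of circles.

Two other things could cap the response. Backsplicing plasmids also make linear and concatemeric RNAs that can produce GFP, even from a split design, so your 35 to 40% may not reflect the circle at all. GFP also has a half-life of about a day, so protein made before the effector accumulates is still there at 48 hours. Use destabilised GFP, and deliver the effector a day earlier or induce the reporter afterwards.

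To separate these, compare MCP-YTHDF2 with MCP alone on a northern blot probed for GFP, with and without RNase R. An unchanged circle points to the effector, particularly if linear species fall. A circle that drops far more than the fluorescence points to lingering protein or linear templates. Junction RT-qPCR is a quicker first look, but it also counts concatemers. A reporter lacking one flanking intron repeat helps estimate expression that doesn't need efficient circularisation. If that's substantial, move to a ribozyme-based Tornado vector or transfect purified circle.

In the next transfection, compare both new fusions with MCP alone, including a reporter without hairpins. Catalytically dead CNOT7 still represses, so it can't be your negative control. Read by flow cytometry, gating on a marker on the effector plasmid, because cells that receive only reporter can put 90% out of reach.

If both fall short, try MCP fused to the SMG6 PIN endonuclease domain, with dead PIN as its control, or insert a Csy4 hairpin and coexpress Csy4, which is probably your best chance of near-complete shutoff. A junction siRNA is a handy benchmark for how far this readout can fall.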